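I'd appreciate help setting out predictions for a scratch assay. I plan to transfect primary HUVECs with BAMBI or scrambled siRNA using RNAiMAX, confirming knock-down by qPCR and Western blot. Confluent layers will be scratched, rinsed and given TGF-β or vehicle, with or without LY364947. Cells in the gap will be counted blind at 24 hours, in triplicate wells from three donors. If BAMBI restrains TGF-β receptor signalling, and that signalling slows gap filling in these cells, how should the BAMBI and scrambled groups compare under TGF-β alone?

Your two assumptions link up directly: removing BAMBI releases a brake on the receptor, so the same TGF-β dose gives more signal and slower gap filling. Suppose, though, that you got a misleading answer despite good knock-down and well-behaved controls. Where could it have come from?

One candidate is the transfection, since lipid and small RNA can stress primary HUVECs and slow them. However, your scrambled cells receive the same treatment, so that shift is shared. It would hide the comparison only if the cells barely entered the gap, and you would see that in the scrambled vehicle wells. With ordinary RNAiMAX conditions and healthy confluent layers, it is unlikely to matter.

The step your controls see least well is sequence-specific silencing of another gene. The qPCR and blot show that BAMBI fell, but not that it fell alone. An off-target effect on general motility would persist with LY364947, so your design would largely expose it. To fool you, it would need to hit the TGF-β pathway itself strongly enough to mimic or cancel BAMBI loss. That can happen, but it is not the likeliest outcome at a low siRNA dose, and a second independent sequence would address it.

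Under TGF-β alone, you should therefore predict fewer cells in the gap at 24 hours with BAMBI siRNA than with scrambled siRNA. LY364947 should increase filling in both groups and largely remove the difference between them. With vehicle, expect a smaller difference or none, depending on how much TGF-β the cells and serum supply. Your count includes both migration and proliferation, so describe the result as reduced gap filling.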